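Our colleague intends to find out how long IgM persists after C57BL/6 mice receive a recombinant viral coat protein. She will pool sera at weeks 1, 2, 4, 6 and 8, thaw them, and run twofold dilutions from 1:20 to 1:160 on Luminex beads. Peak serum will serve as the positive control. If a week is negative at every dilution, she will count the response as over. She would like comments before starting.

This plan could end the response too early. Complement in unheated mouse serum suppresses bead signals about two- to tenfold at 1:20, hiding weak IgM while peak serum still passes. Her dilution series would rescue abundant IgG, but weak IgM can stay negative throughout. She should heat samples and negatives once at 56°C for 30 minutes, test at 1:20, and take the cutoff from those negatives. Since labs' results vary, she should check whether late bleeds separate from negatives better this way than her usual way. I recommend proceeding with heating added.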